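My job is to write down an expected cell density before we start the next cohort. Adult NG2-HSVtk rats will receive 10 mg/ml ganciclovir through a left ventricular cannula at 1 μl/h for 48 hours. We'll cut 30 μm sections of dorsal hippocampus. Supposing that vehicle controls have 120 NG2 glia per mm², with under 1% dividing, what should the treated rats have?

I'm tempted to treat the vulnerable fraction as a constant, but it belongs to a population that regulates its own numbers. If a treatment removes dividing members, and removal makes others divide, the vulnerable fraction can climb for as long as the treatment lasts. The attempt at repair then speeds the decline.

Here ganciclovir kills dividing cells that carry HSVtk, and NG2 glia divide when neighbors disappear. The replacements probably meet the drug in their turn. Any estimate tied to the resting rate will therefore leave too many alive. Even a bold compromise of 70% loss would give 36 cells per mm², possibly fiftyfold too many, and I might mistake a successful ablation for a failed stain.

The argument gives me a direction, but the speed is something I have to know about this line. Our dose is 10 × 1 × 24, or 240 μg daily, which can remove roughly 85% of hippocampal NG2 glia in one day and over 99% in two. I'll write down about one cell per mm² or fewer. Since results elsewhere are mixed, I'll test that by counting NG2/Olig2 double-positive cells in each hemisphere, and confirm that Olig2-positive, NG2-negative cells haven't increased, as they would if cells had merely lost the marker.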